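Cytometrists tend to assume that albumin leaves a binding assay alone unless the test protein binds it. At blood-like concentrations, however, it can lift the signal from genuine target binders, possibly by crowding, while negative controls stay flat.

Gel makers expect similar innocence from iodixanol, an additive that improves optical clarity. Stirred into collagen before setting, it blocks fibril growth and leaves a liquid. Both supposed spectators are abundant enough to push a result, one upward and one downward.

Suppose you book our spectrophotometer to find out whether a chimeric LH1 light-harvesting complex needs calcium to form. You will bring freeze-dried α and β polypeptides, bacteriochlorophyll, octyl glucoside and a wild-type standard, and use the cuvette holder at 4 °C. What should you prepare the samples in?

You are choosing your own spectators, the buffer ions, whose numbers can magnify otherwise negligible effects. Limited experience says that they push assembly down, as with collagen, by a route still unknown. Your wild-type standard, like the cytometrist's negatives, will miss it, and calcium may falsely appear obligatory.

An ionic strength of about 0.06 M can remove all measurable calcium-free assembly from a borderline chimera, so we recommend working near 0.02 M. Bring 50 mM Tris, pH 8.5, without added salt or back-titration. Avoid classic phosphate, which reaches 0.12 M and precipitates calcium. Prepare one cuvette with no addition, one with 5 mM CaCl₂, and one with 15 mM NaCl to match the calcium sample's ionic strength.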